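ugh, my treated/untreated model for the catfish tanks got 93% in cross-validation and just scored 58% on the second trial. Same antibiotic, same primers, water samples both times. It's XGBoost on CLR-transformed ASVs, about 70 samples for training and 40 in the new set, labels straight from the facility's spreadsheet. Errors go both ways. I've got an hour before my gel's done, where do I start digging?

My best bet is that cross-validation was inflated because samples from the same tank landed in both training and test folds. Tanks develop their own communities, so XGBoost can score well by recognising them. I'd spend the hour in this order.

1. Rerun cross-validation with whole tanks held out, using StratifiedGroupKFold or leaving one tank out at a time. Keep feature selection and tuning inside the folds. If 93% falls towards 60%, you've probably found it, and the grouped score is the one to report.

2. Check that the features match. Join ASVs by sequence, since IDs such as ASV1 can change between runs, and confirm identical trimming and column order. Recompute CLR on the same feature set with the same zero handling. If training ASVs account for few of the new reads, try genus level.

3. Check what the labels mean. The spreadsheet may record assigned group, so compare sampling dates with the dosing log and verify the sample ID join. Errors concentrated in particular tanks or dates point here. "Treated" water can resemble controls before dosing, early in a low-dose course, or as little as a week after it if the water is being exchanged. Training on those positives encourages both false alarms and learning tank identity. Timing varies by system, so compare treated tanks with same-day controls in the training set, then retrain without dates where the difference is unclear.

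4. Look for a trial or batch effect. Plot a PCA of both trials' CLR values, coloured by trial, treatment, tank and sequencing run. If treatment tracked run or sampling date in training, the model may have learned that. Also calculate AUC on the new set, because a good AUC with poor accuracy suggests a shifted threshold, though errors in both directions make that less likely.

If those checks don't explain it, plot each genus's treated versus untreated difference in trial one against trial two, using tank averages from the end of dosing. Agreement supports trying a simpler model, such as elastic net logistic regression. Little agreement suggests the response differed or you have too few tanks to estimate it.

With 40 samples, 58% is compatible with chance, and any model you tune against them will need a fresh test set.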